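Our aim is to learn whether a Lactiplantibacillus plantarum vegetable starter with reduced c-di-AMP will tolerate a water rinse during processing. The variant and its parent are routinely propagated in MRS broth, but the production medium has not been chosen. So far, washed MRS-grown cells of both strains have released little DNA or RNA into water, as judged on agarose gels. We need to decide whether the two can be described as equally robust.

We will compare final growth media before deciding. In low-c-di-AMP Lactococcus lactis, rich or salted broth can conceal fragility that unsalted glucose-yeast extract broth exposes. Whether this extends to our species is uncertain, so MRS results alone are insufficient.

Both strains will be maintained in MRS, then diluted 1:100 into MRS and into unsalted glucose-yeast extract broth. Parallel cultures of the latter with 0.05-0.2 M NaCl will test rescue only. We will wash and shock at matched density. Greater release from the variant after any medium will rule out a general claim of equal robustness.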